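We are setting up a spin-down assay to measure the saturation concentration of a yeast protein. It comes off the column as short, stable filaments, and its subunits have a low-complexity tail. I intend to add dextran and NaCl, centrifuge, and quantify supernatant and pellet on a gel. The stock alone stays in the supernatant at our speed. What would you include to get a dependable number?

Control the assembly state first. Crowded filaments can pellet as aggregates while their tails remain unavailable for condensation, so your supernatant could report filament solubility instead.

Use light scattering and circular dichroism across a urea series to find the minimum that releases subunits with their cores still folded. Do not proceed this way if the cores melt earlier or filament formation itself drives condensation.

Incubate the protein in urea, and only then add dextran and salt, supplemented to keep urea at that minimum throughout the spin. The supplement is (final urea − f × premix urea)/(1 − f), where f is the premix's share of the volume. For 3 M final, one part of 4 M premix takes two parts at 2.5 M.

Inspect an aliquot for spherical droplets before centrifuging, because a gel cannot distinguish them from clumps. Run protein with buffer, urea alone, and dextran plus salt in parallel.

Then repeat without urea using a mutant that cannot polymerize. Droplets there argue against a denaturation artefact, and that mutant gives the better number, since urea probably raises the saturation concentration.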